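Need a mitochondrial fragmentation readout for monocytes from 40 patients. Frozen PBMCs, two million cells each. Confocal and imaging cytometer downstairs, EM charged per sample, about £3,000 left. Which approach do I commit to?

Commit to confocal on fixed cells. Monocyte mitochondria are small and crowded, so you need optical sections to distinguish fragments from short tubules. Each vial should yield roughly 100,000 to 200,000 monocytes, which is plenty.

1. Pilot on healthy PBMCs frozen the same way, comparing vehicle with 10 to 20 µM CCCP for 30 to 60 minutes. Include fresh cells if possible, since thawing itself can fragment mitochondria. Open patient vials only once you can separate the controls.

2. Thaw in batches of about eight, mixing clinical groups and including an aliquot of one reference donor each time. Use DNase and record viability.

3. Plate about 300,000 PBMCs per well in duplicate on poly-L-lysine-coated, glass-bottom 96-well plates. Rest for two hours, keeping the timing identical because adhesion activates monocytes.

4. Add a fixable dead-cell dye in PBS, then fix in warm 4% formaldehyde for 15 minutes. Block Fc receptors and stain CD14, then permeabilise for TOM20 and DAPI. This avoids losing cells to purification.

5. Image about 50 monocytes per patient, blinded and chosen on CD14, using a 63x oil objective, 70 nm pixels and 0.2 to 0.3 µm steps.

6. Analyse in 3D with Mitochondria Analyzer in Fiji. Choose one primary measure beforehand, such as objects per unit mitochondrial volume, and treat each patient as one replicate. Avoid form factor if your healthy controls show dots scoring near 1, since budding during fission can then raise it and mimic fusion.

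Allow about 45 microscope hours. At an assumed £30 an hour, that is £1,350, leaving £900 for reagents and £750 for the pilot and repeats. Check your facility's rate first.

The imaging cytometer is better if confocal time is unaffordable or you need monocyte subsets, but it can miss subtle changes, so test it on the same pilot. Fix leftover cells in suspension to keep that option open. EM is worthwhile only in a few samples, for cristae or to check that dot-like mitochondria really are smaller. If the pilot shows dots, fix some of each patient's leftovers in 2.5% glutaraldehyde and section a few per group if money remains. Compare the distributions of longest diameters from 100 to 150 monocyte mitochondria per group, since thin sections can make individual tubules look like fragments.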